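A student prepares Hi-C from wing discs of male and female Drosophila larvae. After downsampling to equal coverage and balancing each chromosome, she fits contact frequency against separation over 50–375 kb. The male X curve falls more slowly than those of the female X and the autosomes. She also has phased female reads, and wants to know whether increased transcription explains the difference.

**Does equal coverage isolate transcription's effect?**

No. The male X also lacks a pairing partner. Simulations predict that this alone flattens decay, probably because a lone fibre is more flexible.

**Can female cis-only reads represent an unpaired X?**

They are unreliable because those chromosomes folded while paired. Subtracting inter-homolog contacts steepens the curve and misses the refolding.

**What control does she need?**

She should simulate tethered and separated homologs with identical chromatin states, rerun the dynamics, and compare slopes. Because the prediction rests on one model, she should also check whether inactive chromatin shares her measured shift.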